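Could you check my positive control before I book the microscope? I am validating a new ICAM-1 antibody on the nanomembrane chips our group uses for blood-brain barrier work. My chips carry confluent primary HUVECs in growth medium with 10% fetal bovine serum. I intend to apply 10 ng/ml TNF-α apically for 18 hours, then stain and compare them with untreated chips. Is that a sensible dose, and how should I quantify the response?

Yes, keep that dose. Nanogram dosing becomes a concern when stem-cell-derived EECM-BMEC-like cells receive TNF-α, IL-1β and IFN-γ together without serum, because those layers can lose cells at only 50 to 100 pg/ml each. You have primary HUVECs in serum, for which overnight TNF-α at 10 ng/ml is a standard way to induce ICAM-1. Sharing a chip design with the brain model gives you no reason to adopt its doses.

Treat replicate chips with TNF-α or vehicle on the same day, using the same batch of medium. Include an additional stimulated chip for an isotype control. After your normal look at the cultures, stain everything together and add a nuclear counterstain.

Set the exposure on a stimulated chip so that no pixels saturate, and hold it constant. Image several fields at preset positions, subtract background and average the fields to get one value per chip. Divide by the vehicle mean. A clear increase with little isotype signal gives you the positive control you need.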